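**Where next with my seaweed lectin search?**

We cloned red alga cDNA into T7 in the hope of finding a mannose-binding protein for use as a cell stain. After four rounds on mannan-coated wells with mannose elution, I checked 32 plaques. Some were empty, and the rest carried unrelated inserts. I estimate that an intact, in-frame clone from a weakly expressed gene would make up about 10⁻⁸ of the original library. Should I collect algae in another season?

Keep panning your fourth-round lysate, aiming for eight rounds in total, before collecting anything. Your plaques look just as they could if the selection were working.

Sugar-binding phage may gain only ten to fifteen times over the background in each round of capture and growth. Even at the upper rate, your lectin would now be about 0.05% of the pool, and 32 picks would miss it about 98 times in 100. Two or three further rounds could lift it to a tenth of the pool, where the same sample would usually catch it.

For other starting points, divide log(desired odds / initial odds) by log(gain per round) to get the rounds required. Odds here means phage of that clone divided by all other phage.

The gain is a rough guide and is not established for your alga. You can check your wells by seeding insertless T7 with a known mannose binder and following it by plaque PCR.

Store a sample after every round and sequence any inserts that begin to repeat. Then put the purified protein on a glycan array, since release by mannose does not prove mannose specificity.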